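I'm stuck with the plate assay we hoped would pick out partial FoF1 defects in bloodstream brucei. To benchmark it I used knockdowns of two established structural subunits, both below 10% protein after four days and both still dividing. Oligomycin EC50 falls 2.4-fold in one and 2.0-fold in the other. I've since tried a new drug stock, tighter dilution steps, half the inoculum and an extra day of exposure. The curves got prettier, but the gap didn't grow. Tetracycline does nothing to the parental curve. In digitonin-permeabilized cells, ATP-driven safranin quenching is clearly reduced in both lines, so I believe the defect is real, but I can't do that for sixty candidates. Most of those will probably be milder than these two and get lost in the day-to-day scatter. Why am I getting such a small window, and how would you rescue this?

Most likely you've reached the limit of oligomycin as a probe. Bloodstream cells have considerable spare ATPase, and EC50 reflects binding affinity as well as enzyme abundance, so 90% depletion needn't give a tenfold shift. Off-target toxicity could compress the window further. Your optimization argues against a technical fault.

I'd switch to carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. Strong knockdowns can shift tenfold or more, possibly because cells with few complexes can't tolerate restricted ATP import. Intact cells need up to millimolar doses, so check solubility and cost, then run ten threefold dilutions.

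Alternatives are SHAM, which cuts glycolytic ATP supply, and FCCP, which increases the pumping needed, in twofold series from about 500 µM and 20 µM respectively. Keep glycerol constant, since it strongly potentiates SHAM. Run both benchmarks and the parent, with and without tetracycline, with oligomycin alongside. Induce for four days, expose for 48 hours, then add resazurin.

Milder defects may not shift, so include a partially induced benchmark with 30 to 50% protein remaining, and choose whichever drug best separates that from its same-plate uninduced control over three independent runs. Confirm hits by native gel and a carrier blot, since carrier defects could also sensitize.

If none wins, use the oligomycin shift differently. Passage cells for four to six days at a dose that barely slows uninduced cultures and compare cumulative growth, so small differences compound.

Failing that, move safranin into black 96-well plates, retitrating digitonin and cell number, and measure initial quenching rates. Reserve it for borderline candidates if cells are limiting, since normal growth cannot exclude a mild defect.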